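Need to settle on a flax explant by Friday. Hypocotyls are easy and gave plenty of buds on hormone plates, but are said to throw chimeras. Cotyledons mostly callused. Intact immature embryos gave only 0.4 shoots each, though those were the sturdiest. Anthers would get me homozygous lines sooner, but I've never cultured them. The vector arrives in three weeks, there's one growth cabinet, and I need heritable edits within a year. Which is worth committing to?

Commit to hypocotyls. They already regenerate for you and are the standard flax explant. Chimeras are manageable because you can screen the progeny for inherited edits. Embryos and anthers would both fill your cabinet with flowering donors, and anther culture could take months to learn.

Use the three weeks for a kill curve (0, 50, 100 and 200 mg/L if it's kanamycin) and to check that your buds elongate and root. Sow a week before your Agrobacterium is ready, then inoculate about 300 segments. Peeling a strip of epidermis and pre-culturing briefly can improve transformation.

Maintain selection through rooting, sequence upper leaves, and harvest branches separately. Screen about 20 seedlings per edited plant, which should be possible by month nine or ten. Revisit embryos only if hypocotyl shoots won't root. In that case, compare intact embryos with pricked and inoculated ones, without selection. That combination can boost shoot formation in immature camelina embryos, so 0.4 may not be your ceiling, though flax may respond differently.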